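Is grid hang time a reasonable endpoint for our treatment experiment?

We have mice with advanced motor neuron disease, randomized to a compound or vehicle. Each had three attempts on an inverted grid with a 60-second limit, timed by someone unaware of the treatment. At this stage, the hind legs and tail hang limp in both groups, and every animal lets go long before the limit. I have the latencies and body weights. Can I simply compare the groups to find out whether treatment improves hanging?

Yes, the ordinary comparison suits these data.

Grid latency becomes unreliable when mice with milder impairment find an easy way to stay up. They stop moving, hook their hind feet through the wires and curl their tails around them, and so reach the time limit alongside stronger animals. In that case you would score their holds and use a thin rod. Your mice have no support from their hind legs or tails, and all of them fall early. Their times can reflect how long the forelimbs hold, with plenty of room for improvement to show.

You can proceed in the usual way.

1. Reduce the three attempts to one value per mouse, using the summary you chose beforehand, such as the mean. The attempts are repeated measurements, so your sample size is the number of mice.
2. Plot those values by group, showing every animal. Look for strong skew, and check any surprising value against your records.
3. Compare the groups with Welch's test, which allows their variances to differ. If the times are all positive and strongly skewed, analyze their logarithms and express the effect as a ratio. No censoring is needed, because every attempt ended in a fall.
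4. Report the effect with its 95% confidence interval. If the groups do not clearly differ, use that interval to say how much improvement in hang time remains plausible.
5. Show body weights beside the latencies. A compound that changes weight also changes the load that a mouse must hold, so take any such difference into account.

Describe the outcome as hanging performance, because fatigue and coordination contribute along with muscle force. There is no reason to add a more demanding apparatus for animals that already find the grid difficult.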